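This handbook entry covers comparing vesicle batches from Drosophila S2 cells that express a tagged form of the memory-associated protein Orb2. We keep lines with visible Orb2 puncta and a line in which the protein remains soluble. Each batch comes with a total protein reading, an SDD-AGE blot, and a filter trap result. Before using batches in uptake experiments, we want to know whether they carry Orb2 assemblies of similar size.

SDD-AGE smears come from polymers that survive SDS, and filter spots come from aggregates large enough to be retained. Neither reports small oligomers well, so apparently matching batches need a cross-linking comparison.

1. Suspend unlysed vesicles in PBS at equal Orb2 content. Amines compete for glutaraldehyde, and total protein predicts cargo poorly.
2. Include vesicles and lysate from the soluble line. Soluble cargo can smear in vesicles alone, possibly through crowding, and mimic aggregation.
3. Combine 10 µL of sample with 5 µL of fresh 0.015% glutaraldehyde for 15 minutes at 37°C. This secures contacts before detergent breaks them.
4. Titrate around that 0.005% dose on first use, because it comes from limited work on another protein. Oligomers should appear while soluble lysate remains monomeric.
5. Add 1 µL of 1 M Tris-HCl, pH 8, to stop the reaction.
6. Denature in SDS, separate on 4–12% Bis-Tris, and immunoblot, retaining the gel top because large multimers stay there.
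7. Divide band mass by apparent monomer mass to estimate subunits, then compare oligomer fractions. Treat counts as approximate, since incomplete linking and binding partners alter them.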